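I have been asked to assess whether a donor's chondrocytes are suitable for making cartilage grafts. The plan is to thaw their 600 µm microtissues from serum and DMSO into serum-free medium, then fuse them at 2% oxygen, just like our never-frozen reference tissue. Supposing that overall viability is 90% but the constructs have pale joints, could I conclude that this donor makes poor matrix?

Pale joints usually suggest too much oxygen, but both sets will be at 2%. I am more concerned that the viability figure covers a whole object when only part of it does the joining. A strong regional difference fades when measured with its unchanged surroundings. Male-enlarged regions of fly brains get overlooked like this, because the standard anatomical compartments do not follow their outlines.

My 90% could mean scattered deaths, or an entirely dead outer 10 µm around a living core. I could therefore reject a good donor for damage that I caused.

So I could not draw that conclusion. Thawing straight into serum-free medium can kill surface cells, presumably through oncotic shock as protein vanishes, and leave enduring seams low in glycosaminoglycan. I will rinse each 1 mL vial in 10 mL of warm, DMSO-free 90% serum, step through 50% and 10% for five minutes apiece, and finish serum-free. I will confirm living surfaces by confocal imaging before judging the donor.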